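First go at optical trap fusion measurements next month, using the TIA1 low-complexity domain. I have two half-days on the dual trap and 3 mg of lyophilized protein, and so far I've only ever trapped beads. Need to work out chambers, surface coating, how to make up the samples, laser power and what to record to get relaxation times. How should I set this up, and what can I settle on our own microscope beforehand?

I'd use passivated tape chambers, hold one droplet in each trap at minimal power, and time fusion from the force signal. Everything except trapping can be settled beforehand with about 1 mg.

1. Make 10 µL channels from double-sided tape and coverslips of the thickness the facility specifies. Coat with 1% Pluronic F-127 for an hour, ideally on hydrophobically silanized glass, then rinse and keep wet. If droplets spread, switch to PEG-silane.

2. Dissolve the protein in 6 M guanidinium chloride, spin and freeze aliquots. Before use, desalt into dilute, mildly acidic buffer and spin again. Diluting a concentrated urea stock wastes less, provided you keep residual urea constant.

3. On your microscope, screen roughly 20 to 100 µM protein and 50 to 300 mM NaCl at the same near-neutral pH, aiming for sparse droplets 2 to 8 µm across. Work upward in twofold steps and choose by how readily droplets merge, since cloudiness is a poor guide. Some sticky domains stall as tiny, nonfusing droplets when concentrated. TIA1 may not, but if you see that, dilute with the same buffer and watch for several minutes before trying more protein. Find how long they keep fusing, because TIA1 ages. At the trap, mix each sample fresh and seal the chamber.

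4. Start around 10 to 20 mW per trap at the sample, assuming 1064 nm, and reduce until you barely hold the droplets. Catch similar-sized pairs before they settle, lift them 10 to 20 µm, and approach at about 0.1 µm/s, stopping at contact.

5. Record force at 10 kHz or faster, video for radii, temperature and time since mixing. Bead calibrations won't transfer, but relaxation times don't need calibrated forces.

6. Fit each relaxation to an exponential and plot the time constant against radius for 20 to 30 events. The slope estimates viscosity divided by surface tension.

Use the first half-day to get one condition working and compare two powers, since different relaxation times suggest heating or trap forces are interfering. Keep the second for replicates. Film some spontaneous fusions beforehand too, because fitting their aspect ratios gives you a fallback if your camera is fast enough.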